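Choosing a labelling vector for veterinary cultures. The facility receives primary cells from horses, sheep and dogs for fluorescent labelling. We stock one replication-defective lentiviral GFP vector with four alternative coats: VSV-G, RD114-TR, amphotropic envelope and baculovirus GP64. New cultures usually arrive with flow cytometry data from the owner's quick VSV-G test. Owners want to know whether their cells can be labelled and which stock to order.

1. Accept cultures that failed the owner's test. The obstacle may be confined to VSV-G's way into the cell.
2. Try all four coats beside dose-matched uncoated particles, since another coat may work well.
3. Call a culture usable when any coat repeatedly gives GFP above that background. The vector inside is identical, so one success demonstrates its later steps.
4. Choose from each coat's own background-corrected signal. Ratios to VSV-G exaggerate performance wherever VSV-G enters badly.
5. If everything fails, record "cause unresolved", because absent GFP cannot identify the failed step.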